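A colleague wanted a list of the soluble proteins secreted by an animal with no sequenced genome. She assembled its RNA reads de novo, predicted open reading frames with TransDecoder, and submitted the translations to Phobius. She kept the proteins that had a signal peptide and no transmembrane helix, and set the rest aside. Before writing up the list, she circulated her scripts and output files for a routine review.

Filtering after one Phobius run is customary, but it loses secreted proteins whose predicted starts lie too far upstream. TransDecoder can add residues ahead of the true first methionine, pushing a signal peptide inward until Phobius reads its hydrophobic core as a transmembrane helix. Even ORFs labeled complete can be affected.

She should return to the rejected proteins, including the 5′-partial ones, and select those with no signal peptide but an early helix. Helices beginning within about 70 residues are a reasonable, untested first choice. For each, she should find the nearest methionine upstream of the helix, delete everything before it, and rerun Phobius. A new start is accepted only if a signal peptide appears, and proteins lacking such a methionine stay unresolved. She can then flag the rescues, merge them with the original positives, and remove proteins with remaining helices.

The correction rests on limited evidence, and a trimmed membrane anchor can imitate a signal peptide. She should therefore check that homologs begin near each new start and confirm cleavage with a second predictor.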